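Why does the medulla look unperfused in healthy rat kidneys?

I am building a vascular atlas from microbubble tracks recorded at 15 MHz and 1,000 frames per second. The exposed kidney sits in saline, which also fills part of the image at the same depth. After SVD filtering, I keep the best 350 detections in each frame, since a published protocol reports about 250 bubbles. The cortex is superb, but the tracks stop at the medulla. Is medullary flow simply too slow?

It might be, but test your 350-detection ceiling first. A bubble count from someone else's cleaner data says little about how many peaks yours contain. Cortical echoes and artifacts can use up the allowance, leaving a perfused medulla blank.

Repeat the reconstruction with no ceiling and otherwise identical settings. Look for organized medullary bundles that exceed the scatter in the saline. Finding them shows that the gap came from processing. Crowding is an inferred explanation, so verify the effect in your kidneys.

You will also gain false detections, which makes denoising essential for the atlas. Use phase correlation to correct motion, then cut the SVD at its first inflection over blocks of about 800 frames. Be sparing with additional high-pass filtering, since 50 Hz would suppress axial flow below roughly 2.5 mm/s. Provided the saline represents your background noise, subtract its intensity standard deviation throughout. Separate approaching from receding flow by frequency sign, fit Gaussian spots without the ceiling, and retain optimally assigned tracks spanning 10 or more consecutive frames.

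The saline should end up almost trackless. If the medulla does too, investigate filter losses, slice position, sensitivity and blood supply.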